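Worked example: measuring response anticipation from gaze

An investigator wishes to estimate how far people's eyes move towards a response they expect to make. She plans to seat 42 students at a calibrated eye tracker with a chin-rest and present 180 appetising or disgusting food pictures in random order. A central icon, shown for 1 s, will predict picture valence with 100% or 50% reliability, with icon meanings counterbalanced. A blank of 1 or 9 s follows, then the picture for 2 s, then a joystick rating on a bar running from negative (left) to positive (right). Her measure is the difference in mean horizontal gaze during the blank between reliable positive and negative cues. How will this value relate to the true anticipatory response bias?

The signal starts with a cue, becomes an expected rating, and then appears as a gaze shift. Counterbalancing removes effects of icon shape, and measuring during the blank excludes the picture and the rating movement. Random order balances carry-over from the previous response, while subtraction cancels any constant calibration offset or leftward habit.

With a fixed scale, expected valence could also move the eyes through a general association of left with bad and right with good. To change your interpretation, that association would have to produce spontaneous shifts comparable to those towards a location people actually use on every trial. Such associations tend to be weak and task-dependent, whereas your participants practise an explicit mapping 180 times. I would expect a small addition at most, although reversing the scale would be needed to measure it.

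At the tracker, pupil changes can masquerade as gaze shifts. However, a valence-related difference of roughly 0.1 mm would typically produce about a tenth of a degree or less, which matters only if your effect is similarly tiny.

The value should therefore be a reasonable estimate of the anticipatory response bias, with gaze further right after reliable positive cues. It is the separation between the two expectations, so the shift towards each side is about half of it, assuming symmetry. It is also an average over the blank rather than a peak, so report the 1 s and 9 s intervals separately, with the 50% cues as a neutral reference.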